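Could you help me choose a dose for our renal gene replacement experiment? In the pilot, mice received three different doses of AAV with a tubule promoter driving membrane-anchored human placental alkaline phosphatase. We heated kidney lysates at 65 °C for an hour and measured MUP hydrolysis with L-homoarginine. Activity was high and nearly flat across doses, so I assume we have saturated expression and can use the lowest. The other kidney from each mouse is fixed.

Your plateau is probably background, since native mouse kidney phosphatase activity can withstand both heat and homoarginine. You may have little expression at any dose.

First, assay several vehicle-treated kidneys beside the pilot lysates, calibrated against placental enzyme and normalized to protein. Next, subtract the vehicle mean at each dose and calculate confidence intervals. Then stain the fixed kidneys with vehicle and positive controls. Consider only doses that exceed vehicle and also show staining or reporter mRNA. If none qualifies, these activity readings cannot set your dose.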